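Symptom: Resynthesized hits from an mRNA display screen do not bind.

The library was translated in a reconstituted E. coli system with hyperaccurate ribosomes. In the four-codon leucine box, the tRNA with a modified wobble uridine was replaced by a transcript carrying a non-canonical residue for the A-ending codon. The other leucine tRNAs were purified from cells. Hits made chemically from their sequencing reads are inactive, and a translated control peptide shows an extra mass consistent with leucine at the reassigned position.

Likely cause: A retained native tRNA is outcompeting the transcript, probably helped by its modifications. Removing the broad wobble reader does not leave the codon uncontested. Hyperaccurate ribosomes reject third-position G:A pairs (anticodon base first) but admit C:A, so the native reader of the G-ending codon can still insert leucine.

Fix: Replace every competing leucine isoacceptor with a transcript so that they are evenly matched. Keep the hyperaccurate ribosomes, because transcripts can also misread on ordinary ones.

Check: Charge each transcript with a different leucine isotopologue and confirm equal charged amounts. Translate one reporter per codon with about 5 µM of each tRNA for 30 minutes at 37 °C, omitting free leucine and its synthetase. Divide each isotope-corrected peak by the sum for all competitors, and assign each codon to its dominant reader.

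Before rescreening, verify the mass of a control containing all assigned codons and the real residues. Start at 10–15 µM per tRNA and raise any loser toward 30 µM. Evidence on mixed sets is thin, so measure any that you keep.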